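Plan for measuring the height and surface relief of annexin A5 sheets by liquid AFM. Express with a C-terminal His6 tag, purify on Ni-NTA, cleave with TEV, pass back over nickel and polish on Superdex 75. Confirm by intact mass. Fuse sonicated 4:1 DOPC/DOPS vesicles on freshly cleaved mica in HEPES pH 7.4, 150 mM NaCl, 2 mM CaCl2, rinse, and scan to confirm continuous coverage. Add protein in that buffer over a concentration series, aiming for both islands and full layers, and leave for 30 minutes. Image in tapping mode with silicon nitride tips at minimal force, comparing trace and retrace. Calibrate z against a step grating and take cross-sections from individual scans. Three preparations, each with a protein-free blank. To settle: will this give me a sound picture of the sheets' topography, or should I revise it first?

Let's start with what the tip will be standing on, because a height is only as good as its reference. Unfused vesicles or bilayer patches could pass for protein islands. However, sonicated DOPC/DOPS vesicles fuse readily on mica in calcium, and we confirm coverage before adding protein and run protein-free blanks. We also expect an annexin step of roughly 2.5 to 3 nm, against roughly 4 to 5 nm for a bilayer edge, so the two should be distinguishable.

Next we can ask whether the protein will assemble properly. Twenty percent phosphatidylserine with 2 mM calcium suits binding and sheet formation, and keeping the same buffer avoids stripping the protein off. TEV cleavage of a C-terminal tag leaves about six extra residues, but that terminus lies away from the membrane-binding loops, and a short flexible tail is unlikely to alter the relief much. The second nickel pass, gel filtration and intact mass take care of uncleaved protein, aggregates and truncations.

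A complete sheet presents a different risk, since it leaves no exposed lipid to measure from, and the tip may not reach the bottom of narrow lattice openings. The concentration series addresses that by aiming for islands to give step height and full layers to give relief. Small islands may drift on the fluid bilayer, but we would recognise that as streaking or shifting edges.

Finally, the tip could compress or drag the protein. Minimal force limits compression, comparing trace with retrace exposes dragging, and 150 mM salt screens electrostatic forces to within roughly a nanometre, limiting false height differences between lipid and protein. The grating sets the vertical scale, while sections from individual scans preserve vacancies and raised trimers that symmetry averaging could conceal.

I am fairly confident that the risk of misleading topography is low, because each plausible artefact is either small or already addressed. We should go ahead as planned.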